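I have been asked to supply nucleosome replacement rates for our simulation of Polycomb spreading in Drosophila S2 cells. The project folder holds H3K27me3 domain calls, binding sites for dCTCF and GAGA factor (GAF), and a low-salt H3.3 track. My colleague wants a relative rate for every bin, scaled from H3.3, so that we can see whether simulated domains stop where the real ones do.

That scaling could get the edges backwards. H3.3 follows turnover genome-wide, and both rise at GAF sites, but at dCTCF-bound boundaries H3.3 peaks where metabolic labeling shows less turnover than next door. My simulation might halt spreading with exchange that isn't there.

I'll separate those boundaries and take their direction from S2 new-histone labeling (CATCH-IT), comparing peak position with flanks, accounting for occupancy and using GAF as a positive control. The evidence is averaged from one cell line, with no established magnitude, so meanwhile I'll try a range of locally reduced rates.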